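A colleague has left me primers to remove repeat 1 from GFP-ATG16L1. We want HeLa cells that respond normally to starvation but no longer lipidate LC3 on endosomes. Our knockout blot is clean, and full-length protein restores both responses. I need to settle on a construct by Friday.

I should use K490A and verify its starvation response. Deleting one repeat breaks the propeller, virtually ending canonical lipidation and potentially blocking FIP200 despite its intact site. Deleting the whole domain does less harm, yet can slow induction by hours and suppress resting turnover, which one stimulated sample could miss. Labs disagree about that cost, so I will check both alternatives against expression-matched full-length rescue. That means measuring LC3-II with and without bafilomycin at 0, 1, 3, 6 and 12 hours, and separately comparing long-lived protein degradation in untreated cells.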